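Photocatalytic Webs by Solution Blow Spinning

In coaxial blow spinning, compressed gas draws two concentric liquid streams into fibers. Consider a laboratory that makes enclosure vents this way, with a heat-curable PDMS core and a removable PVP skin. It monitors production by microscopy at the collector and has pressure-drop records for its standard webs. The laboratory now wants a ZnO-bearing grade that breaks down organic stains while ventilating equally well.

Mixing ZnO into the skin solution saves a step but risks closing the pores. Apparently sound fibers can coalesce when washed, even if only around 1 wt% oxide persists. Particles should therefore be attached last. Cure an unloaded web (100 °C, 24 hours) and wash it three times with ethanol. Immerse it in ZnO in isopropanol (0.1–0.35 mg/mL, totaling 4–14% of web mass), irradiate it (365 nm, 5 mW/cm², two hours), then rinse and dry it. These conditions are unverified for blown webs, so check the final pressure drop against several untreated controls.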